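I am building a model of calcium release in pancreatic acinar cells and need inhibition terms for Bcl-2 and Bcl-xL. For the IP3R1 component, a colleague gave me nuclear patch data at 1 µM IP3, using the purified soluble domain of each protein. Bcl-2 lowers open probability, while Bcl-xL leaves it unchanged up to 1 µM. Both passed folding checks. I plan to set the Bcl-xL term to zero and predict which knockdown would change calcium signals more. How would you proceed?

Leave that term undetermined until you have recordings with full-length Bcl-xL. Its soluble domain lacks the membrane anchor and can fold perfectly while failing to inhibit. Purified Bcl-2 works without its anchor, so treating the two alike can create a difference that your model would carry into every knockdown prediction. Ask your colleague for the following work.

1. Produce human Bcl-xL 1–233 with an N-terminal His6 tag, and establish by intact mass or isoelectric focusing that the tail is present. Soluble bacterial material can be clipped yet look normal on SDS-PAGE. Inclusion bodies or cell-free synthesis into nanodiscs are alternative sources.

2. Demonstrate activity independently of the channel. Add 8–500 nM protein to dye-loaded liposomes with 100 nM Bax and 20 nM cBid, and normalize to release without Bcl-xL. Tens of nanomolar should inhibit substantially, whereas the soluble domain may need several micromolar.

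3. Keep activation submaximal. With 200 nM free Ca²⁺ and 5 mM ATP, 1 µM IP3 should hold channels open roughly a quarter of the time, but check your own baseline. Add a series at 100 nM IP3, because possible sensitization could change the sign of your term.

4. Record vehicle and 0.1, 0.3 and 1 µM full-length protein beside both soluble domains. If only shortened Bcl-xL fails, the anchor is required in your assay.

5. Include full-length K87D, which should leave opening near baseline. Confirm that it still inhibits Bax, allowing for severalfold lower potency, so that a dead preparation cannot pass as specificity.

Fit your term to the full-length open probabilities divided by the vehicle value, only for the IP3 levels tested, since saturating IP3 can abolish inhibition. Treat the knockdown predictions as hypotheses for calcium imaging. The channel evidence is sparse, the Bcl-xL anchor's role in cellular channel regulation is unestablished, and anchorless Bcl-2 can work in patches yet fail in cells.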